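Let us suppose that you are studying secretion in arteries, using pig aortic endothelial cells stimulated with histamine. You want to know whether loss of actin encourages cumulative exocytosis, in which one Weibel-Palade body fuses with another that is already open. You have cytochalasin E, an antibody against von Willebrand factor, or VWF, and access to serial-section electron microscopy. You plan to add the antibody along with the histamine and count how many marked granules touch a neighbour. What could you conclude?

A hasty report would say that any extra contacts were caused by the drug, when they might have needed the label too. We have good reason to suspect that. In human umbilical vein endothelial cells stimulated with PMA, about one fused granule in ten touches another. With cytochalasin E, that figure does not go up. With anti-VWF antibody in the medium, it goes up slightly. With both, it reaches roughly one in two. Notice that putting antibody in the control dish gives you almost no warning.

The antibody is acting on the cells' secretion. It hinders VWF release and stops strings from forming. We do not know that the same interaction with the drug occurs in pig aortic cells given histamine, so you should arrange things so that your answer does not depend on it.

First, pretreat with drug or vehicle. The umbilical vein conditions, 1 µM for 15 minutes and then throughout stimulation, are a starting point. Second, stimulate in antibody-free medium, at the same pH in every dish. Acid matters, because in the umbilical vein cells pH 5.5 gives a comparable rise with no actin drug. Third, fix. Fourth, label external VWF with antibody and 10 nm gold. Fifth, follow each labelled granule through serial sections and calculate the fraction that touch another. Remember that you are counting contacts, and that a granule which has lost all its cargo may be missed.

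What if you have already seen an increase with antibody present? Repeat drug and vehicle, each with and without antibody during stimulation. Label all four after fixation, and score them blind in three or more independent experiments. If the increase disappears without antibody, call it antibody-dependent. If it remains, watch living cells to establish that the granules really merge.

For your arterial project, then, keep the antibody out of the histamine and judge the drug on that comparison.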